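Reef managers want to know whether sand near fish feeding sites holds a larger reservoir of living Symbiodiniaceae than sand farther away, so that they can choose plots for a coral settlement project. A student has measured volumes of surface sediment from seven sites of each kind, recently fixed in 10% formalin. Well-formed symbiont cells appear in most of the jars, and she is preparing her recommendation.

**1. The usual approach would rank sites by intact cells. What is wrong with that?**

Dead cells can look intact, so sand rich in dead symbionts could rank first. Fixation need not hide the difference. After 10% formalin, trypan blue reportedly turns previously dead Symbiodiniaceae blue and leaves those fixed alive golden-brown, so her existing jars can be used.

**2. How does she get the numbers for her recommendation?**

She homogenizes briefly in a hood, filters through 120 µm and 20 µm mesh, and mixes three volumes of filtrate with two of 0.4% trypan blue. Five minutes later, she makes eight chamber counts. Live density is the brown-cell concentration times the combined dilution from fixative and stain. She compares the two groups using sites as replicates and retaining zeros.

**3. How far can the managers trust the ranking?**

Evidence for the stain is sparse, so similarly fixed and stored controls must work first. Healthy cells should remain brown, heat-killed cells should stain, and mixtures should match their known ratios. Even then, showing that the symbionts can multiply requires unfixed sand.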